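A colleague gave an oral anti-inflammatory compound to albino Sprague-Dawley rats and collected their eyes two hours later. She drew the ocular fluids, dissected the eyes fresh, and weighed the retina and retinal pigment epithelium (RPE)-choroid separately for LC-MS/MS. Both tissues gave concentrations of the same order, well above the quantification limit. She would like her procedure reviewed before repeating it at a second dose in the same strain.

Keep dissecting fresh for the second dose. Fresh dissection becomes misleading when a drug accumulates on melanin and fragments of pigmented tissue stay attached to the retina. In that setting, 90 minutes in 10% formalin helps the layers part cleanly. These rats are albino, so they have no melanin reservoir, and her measurements show no other large store of drug in the RPE-choroid.

Some tissue will still carry over, but it matters little. The measured retinal concentration divided by the true one is 1 + f(R − 1), where f is the contaminating mass fraction and R is the RPE-choroid/retina concentration ratio. If R were 2, then 1% contamination would add just 1%. Fixation, meanwhile, might lower concentrations in albino posterior tissue by a third to a half, although the evidence for that figure is thin.

The next batch should go as follows.

1. Immediately after euthanasia, with the eye still in its socket, draw about 10 µL of aqueous through the cornea using a 30G syringe.
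2. Puncture 2 mm behind the limbus with a 20G needle, collect about 6 µL of vitreous through a pulled glass capillary with a broken tip, and freeze both fluids.
3. Enucleate and trim the eye. Cut around the limbus and take out the cornea, iris-ciliary body and lens.
4. Quarter the eyecup, clear the remaining vitreous, and release the retina at the optic nerve and ora serrata. Lift it gently, since fresh retina tears easily.
5. Peel the RPE-choroid off the sclera, leaving out ciliary remnants.
6. Weigh and freeze each tissue, then extract and assay it as before.

She can report the values as concentrations in albino rats. The procedure would need another look if the project moved to a pigmented strain.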